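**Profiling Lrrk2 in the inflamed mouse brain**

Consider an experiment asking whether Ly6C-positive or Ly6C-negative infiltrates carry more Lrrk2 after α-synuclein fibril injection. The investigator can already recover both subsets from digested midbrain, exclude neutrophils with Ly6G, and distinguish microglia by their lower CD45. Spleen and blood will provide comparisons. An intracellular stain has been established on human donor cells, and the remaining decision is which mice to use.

Choose animals with enough protein to detect. Wild types may be indistinguishable from knockouts regardless of clone, because cultured mouse macrophages have about a fifth of human LRRK2 levels. Use BAC transgenics overexpressing normal mouse Lrrk2 from its native promoter (JAX 012466), which roughly close that gap. For each subset, subtract the median of knockouts stained in parallel from the transgenic median, and report the result as overexpression. Since validation remains limited, test endogenous detection in several nontransgenic littermates, remembering that a negative stain does not establish absence.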